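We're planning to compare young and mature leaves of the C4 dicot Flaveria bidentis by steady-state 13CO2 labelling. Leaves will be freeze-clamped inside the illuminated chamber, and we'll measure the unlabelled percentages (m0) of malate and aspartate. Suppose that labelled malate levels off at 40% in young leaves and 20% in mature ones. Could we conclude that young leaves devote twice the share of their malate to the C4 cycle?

Most people would worry about metabolism changing during harvest, but clamping in the light takes care of that. My concern is that you would be converting everything detected into an amount of one functional form. When other forms register equally well, the working form is overcounted, and not necessarily by the same amount in each group. Nanoparticle chemists meet this after citric acid treatment: their iron assays count dissolved iron along with magnetic particles, in proportions that vary by batch.

In grasses, a plateau probably combines photosynthetic malate with other malate that labels over minutes. If Flaveria is similar, young leaves might simply have more of the slow kind, and you would mistake that for greater investment in the cycle. This is only a suspicion, since even the grass results vary between labs.

You could claim two upper bounds, but not a twofold difference. To estimate the active shares, quench replicates of each age at 0, 5, 10 and 20 s. Confirm with later samples that aspartate m0 falls in one phase to below 10–20% within about two minutes, so that it can track photosynthetic labelling. For each age, regress malate m0 on aspartate m0 across the individual early samples, and subtract the intercept from 100. Set those percentages, with confidence intervals, beside your plateaus and see whether the age difference survives.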